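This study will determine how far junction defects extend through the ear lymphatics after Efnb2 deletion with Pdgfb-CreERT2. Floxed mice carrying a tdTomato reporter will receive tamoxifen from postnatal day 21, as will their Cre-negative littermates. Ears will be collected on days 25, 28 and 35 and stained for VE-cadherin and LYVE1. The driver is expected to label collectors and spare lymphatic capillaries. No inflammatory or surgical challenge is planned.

A natural first analysis would examine only tdTomato-positive vessels. It could understate the phenotype, because capillaries draining into severely disrupted collectors can lose button organization by day 35 despite retaining Efnb2.

We will therefore treat reporter-negative capillaries as a primary outcome and compare them with littermate capillaries. No mutant vessel will serve as a baseline.

A blinded scorer will assign segments using valves, blind ends and network position, since LYVE1 may appear in mutant collectors. Collector junctions will be classed as linear, thick or reticular, jagged, or discontinuous, with fractions calculated per mouse. Button length, spacing and orientation will be compared per mouse against age-matched control ranges. We anticipate irregular staining and will not presume conversion into zippers. Existing evidence is qualitative, so we specify no expected affected fraction.

To assess an indirect cause, we will verify that abnormal capillaries are unrecombined, check the earlier harvests for collector damage preceding capillary changes, and measure tracer drainage. Any claim that capillaries themselves require Efnb2 will await sparse deletion with healthy collectors.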